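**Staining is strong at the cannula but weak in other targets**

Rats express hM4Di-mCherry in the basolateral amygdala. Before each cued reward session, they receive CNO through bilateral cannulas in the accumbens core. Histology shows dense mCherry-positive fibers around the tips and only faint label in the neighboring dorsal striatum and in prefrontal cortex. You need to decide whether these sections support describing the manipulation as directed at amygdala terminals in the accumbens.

They do, so proceed with routine verification. Weak fusion staining can mislead when the ligand is given systemically, because inhibition at the cell bodies can reduce output even from axons with too little receptor to see. Here CNO is delivered at the terminals. Its direct action depends on receptor within reach of the infusion, and receptor location is exactly what the tag reports. You do not need a separate projection map for this question.

1. Confirm that the expressing cell bodies lie in the basolateral amygdala.
2. Plot each injector tip on an atlas, and verify receptor-positive fibers around it in both hemispheres.
3. Apply your placement and expression criteria without knowing the behavioral results.
4. Keep the usual vehicle sessions and CNO infusions in rats lacking the receptor.
5. Check that the infusion volume is appropriate for the target, using an off-site infusion if spread is a concern.

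Then report that CNO was applied to hM4Di-expressing amygdala terminals in the accumbens core.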